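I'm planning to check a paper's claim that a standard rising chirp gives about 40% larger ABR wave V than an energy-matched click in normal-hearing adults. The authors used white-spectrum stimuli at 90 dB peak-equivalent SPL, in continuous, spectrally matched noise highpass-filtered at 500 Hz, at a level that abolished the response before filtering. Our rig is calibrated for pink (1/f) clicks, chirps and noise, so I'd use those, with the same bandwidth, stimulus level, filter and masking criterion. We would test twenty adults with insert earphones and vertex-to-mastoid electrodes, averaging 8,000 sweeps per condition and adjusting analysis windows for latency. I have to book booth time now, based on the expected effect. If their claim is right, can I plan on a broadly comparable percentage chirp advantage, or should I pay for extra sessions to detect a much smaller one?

Their 40% comes from white stimuli, so what matters is whether a pink spectrum changes the reason the chirp wins. A chirp compensates for cochlear travel time, and in an unmasked ear, tilting the spectrum would substantially reweight the regions being synchronised. But your noise, like theirs, should suppress synchronised responses from above roughly 500 Hz. Both experiments therefore listen to the same apical region, with the same delays.

Within that region the tilt is modest. Assuming a lower edge of 100 Hz, it amounts to about 7 dB across the band, applied equally to click and chirp. Provided you keep their chirp's delay function, that gives me no reason to expect the timing benefit to disappear.

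Level is the more serious worry, because pink stimuli put more energy at low frequencies, and chirp advantages tend to shrink at high levels. Assuming a bandwidth of 100 Hz to 10 kHz, you would have about 9 dB more below 500 Hz at equal total energy. However, much of that shrinkage is attributed to the chirp's early low frequencies spreading into the base and exciting it prematurely, and your base is masked. Could the extra energy break through? Your noise is also pink, and you are setting it to abolish the response to your own stimuli, so it should rise in step. Some broadening of apical excitation remains possible, which could shift the percentage without obviously collapsing it.

Finally, apical responses are small, broad and late, but that was true for the authors too. Your adjusted windows, 8,000 sweeps and paired comparisons in twenty people address it reasonably.

If their claim is right, I am fairly confident you will see a broadly comparable advantage, though not necessarily 40% exactly. Book the sessions you planned, without the extra ones.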